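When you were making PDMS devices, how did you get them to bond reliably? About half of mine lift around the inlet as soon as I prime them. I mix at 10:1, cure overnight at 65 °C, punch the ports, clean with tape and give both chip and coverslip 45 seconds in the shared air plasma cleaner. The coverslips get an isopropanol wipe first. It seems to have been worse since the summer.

My best bet is marginal plasma activation, since summer humidity or a drifting shared cleaner would explain the decline. The inlet takes the most stress, so a weak bond fails there first. Your mix and cure are reasonable.

I'd work through these in order:

- The plasma may have changed. Pump down fully, run the empty chamber for five minutes, then admit air to a consistent pressure, typically a few hundred mTorr, with a steady pink-purple glow. Compare 20, 45 and 60 seconds on scraps, because overtreatment also weakens bonds. Ask whether the seals or pump oil need attention, or anyone has started processing oily or silanised samples.
- The glass may be dirty or damp, as wiping can leave a film. Sonicate it in detergent, rinse thoroughly with deionised water, blow it dry and heat it at 120 °C for ten minutes. Let it cool under cover.
- The bond may need longer to develop. Join the surfaces within a minute of treatment, press lightly and bake at 65 to 80 °C for 30 to 60 minutes before priming.
- The inlet may be stressed. Use a sharp punch from the feature side, since a raised burr prevents contact, and leave about 3 mm to the chip's edge. Stop the tubing short of the glass, tape it down and prime by pump at a few microlitres per minute with the outlet open. A hand-pushed syringe easily generates several bar.

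To tell these apart in an afternoon, bond unpunched scraps to wiped and properly washed coverslips, bake them and try peeling them off. A good bond tears, leaving PDMS on the glass. If only the washed glass holds, cleaning is the problem. If both peel cleanly, suspect the plasma, and if both hold, look at punching and priming.

Should nothing bond, try another lab's cleaner, ideally with oxygen. Meanwhile, drawing liquid through from the outlet can keep weakly bonded chips usable.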